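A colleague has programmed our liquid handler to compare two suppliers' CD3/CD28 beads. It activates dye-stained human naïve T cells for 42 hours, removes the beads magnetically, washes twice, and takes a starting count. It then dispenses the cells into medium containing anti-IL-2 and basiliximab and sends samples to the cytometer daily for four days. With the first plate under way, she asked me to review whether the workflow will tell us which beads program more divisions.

One reservoir needs changing: the blocking medium should also contain IL-2. The antibodies sensibly suppress feedback from secreted cytokine, but deprived cells die, so the bead ranking would depend on sparse, noisy final samples.

Fill it with complete medium, 5 µg/mL MQ1-17H12 anti-IL-2, 1 µg/mL basiliximab, and 31.6 U/mL recombinant human IL-2. Overshooting the neutralizing capacity is acceptable here, because with CD25 also blocked this dose preserves cells without appreciably extending proliferation. Retain her present medium in control columns, and add columns of ordinary medium.

Have the script turn absolute live counts into C_i = N_i/2^i for each generation i, then rank the beads by the maximum of Σ(i × C_i)/ΣC_i.

The formulation has only one laboratory behind it and may not transfer to weaker beads, so qualify it for both products. Supplemented columns should retain a higher late ΣC_i than her original ones, with matching Myc decline and division means wherever counts permit comparison. A higher mean calls for a smaller IL-2 dose.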